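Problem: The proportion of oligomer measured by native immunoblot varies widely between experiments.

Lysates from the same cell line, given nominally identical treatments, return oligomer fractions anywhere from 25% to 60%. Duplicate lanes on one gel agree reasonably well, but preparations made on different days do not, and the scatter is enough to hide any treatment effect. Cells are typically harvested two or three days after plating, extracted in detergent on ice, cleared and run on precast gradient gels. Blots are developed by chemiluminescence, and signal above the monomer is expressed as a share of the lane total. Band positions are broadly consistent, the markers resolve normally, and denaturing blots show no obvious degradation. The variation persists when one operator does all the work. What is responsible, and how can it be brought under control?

The likeliest cause is a varying detergent-to-protein ratio, since cultures harvested on day two or three can differ twofold in cell mass. Agreement between duplicate lanes points to preparation or differences between blots. In order, I would address:

1. Extraction. Fix the protein concentration, for example at 2 mg/mL in 1% detergent, by counting cells or assaying an aliquot before lysis. Equalising loads afterwards cannot undo unequal extraction. Use one detergent stock, extract for exactly 30 minutes, and clear at 20,000 g for 30 minutes at 4 °C.
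2. Culture state. Density and nutrient depletion can alter oligomerisation itself. Seed a fixed number and harvest at 48 hours, around 70 to 80% confluence.
3. Detection. Saturated bands and variable transfer of large species both distort the fraction. Establish the linear range with a dilution series, then fix transfer settings, band boundaries and background subtraction.

To distinguish them, extract one harvest at half, normal and double cell concentration and run the samples together. If that recreates the spread, extraction is responsible. Also run snap-frozen, single-use aliquots of one lysate on different days, where variation implicates blotting. If both tests are steady, suspect the cultures.

Keep that reference lysate on every gel, and analyse treatments against same-day controls as paired differences, which can reveal an effect despite a drifting baseline.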